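A cell line whose secreted myeloperoxidase shows little activity is easily dismissed as making poor enzyme. In fact, peroxide in the culture medium disables the protein after release, while antibody assays still count it. Adding catalase to destroy the peroxide during culture prevents nearly all the loss.

Worm RNA can also deteriorate unnoticed. A warm digestion to open the animal's cuticle gives a normal yield of fragmented molecules, probably because nucleases act during the slow lysis. Immediate milling in denaturing buffer avoids this. In each case, time spent in reactive company changes the thing being measured.

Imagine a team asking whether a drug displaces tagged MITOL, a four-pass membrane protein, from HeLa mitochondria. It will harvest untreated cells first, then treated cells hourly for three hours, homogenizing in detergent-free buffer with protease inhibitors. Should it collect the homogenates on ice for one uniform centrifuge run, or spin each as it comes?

The shared run leaves active mixtures standing for unequal times. In place of peroxide or nucleases, these contain p97, an enzyme that probably keeps removing MITOL from membranes after lysis. If release grows with waiting, the untreated sample would gain the most soluble MITOL, potentially concealing a real drug effect.

Spin each as it comes. MITOL can detach substantially during fractionation despite its anchors, so speed may not suffice. Denaturants would destroy the organelles, which favours a selective additive: start with 10 µM NMS-873, a p97 inhibitor. Unlike catalase, it belongs only in the lysis buffer, since treating the culture blocks real relocation. Keep samples cold, remove nuclei, and spin at 3,000 × g followed by 100,000 × g. The procedure gives usable fractions, but how much it owes to the inhibitor is unknown, so include matched homogenates with vehicle alone.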